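How do you know what your antibody is counting? F4/80 is the customary macrophage marker, but in the brown fat of chilled mice, dendritic cells carry it too. They probably do most of the dividing for which macrophages get the credit.

Or take smooth muscle actin, which flags activated fibroblasts in damaged mammalian hearts. Block regeneration in a cut zebrafish heart with a metalloproteinase inhibitor, and more cells stain, yet they lack an independent fibroblast label. Each marker has more owners than its reputation suggests.

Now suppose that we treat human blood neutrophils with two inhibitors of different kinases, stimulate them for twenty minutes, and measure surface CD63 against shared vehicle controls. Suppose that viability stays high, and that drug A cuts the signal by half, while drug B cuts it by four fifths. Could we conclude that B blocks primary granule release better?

Again we are assigning a whole signal to one owner, so any others will inflate it. Our dendritic cells, so to speak, are the other vesicles carrying CD63. They probably explain why mouse neutrophils can keep half their signal with myeloperoxidase release completely blocked, depending on the pathway hit. So A might be the better drug. Disrupting kinases can also lower resting CD63, which might flatter B.

In human cells we must test both suspicions. Give each drug unstimulated and stimulated wells, measure released myeloperoxidase by ELISA, and subtract each drug's own baseline. Repeat with at least three donors, and if the readouts disagree, rank on the cargo.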